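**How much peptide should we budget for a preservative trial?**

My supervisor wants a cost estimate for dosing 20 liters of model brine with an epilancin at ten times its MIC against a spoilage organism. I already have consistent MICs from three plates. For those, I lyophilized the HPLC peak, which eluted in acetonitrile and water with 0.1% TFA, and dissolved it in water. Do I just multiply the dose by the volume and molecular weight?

The arithmetic works, but your MIC may be much too high, which would inflate the budget. Your peptide retained trifluoroacetate, which can mask epilancin activity in amounts that bacteria themselves tolerate. Dissolve some in 2 mM HCl, freeze it and lyophilize it to dryness, at least three times over. Then make a stock in water, measure its concentration and redo the MIC. Include your old stock at equal molarity, since evidence beyond epilancin 15X is thin. Cost the trial from the new value, and prepare the trial material the same way.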